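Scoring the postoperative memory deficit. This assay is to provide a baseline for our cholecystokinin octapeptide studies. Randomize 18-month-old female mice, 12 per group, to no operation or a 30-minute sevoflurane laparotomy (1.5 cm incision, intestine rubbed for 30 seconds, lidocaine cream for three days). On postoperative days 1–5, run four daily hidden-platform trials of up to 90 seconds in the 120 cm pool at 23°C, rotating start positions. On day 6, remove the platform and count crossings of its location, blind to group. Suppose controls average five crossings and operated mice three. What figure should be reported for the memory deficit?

If this baseline later proved misleading despite randomization and blind scoring, the likeliest culprit would be the step from crossings to memory. A mouse with a sore abdomen could remember the location perfectly well but swim less far, and so cross it less often. Crossings scale roughly with distance covered, so explaining three against five would require operated mice to swim about 40% less. That is a conspicuous disability, and unlikely six days after a short laparotomy without bowel resection. A residual slowing of 10% would account for only about half a crossing. The peptide cannot contribute, since none has been given yet.

Working further back, the mice train while their wounds are fresh, and pain or chilling in 23°C water could make the early sessions less instructive. That would matter most if you were scoring early escape times. By the probe, however, they have had twenty trials, with the later ones well into recovery, so a poor first day or two is unlikely to explain the whole gap. Because all learning follows surgery, your endpoint does combine acquisition and retention.

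I would report two fewer platform crossings, three versus five, which is a 40% reduction relative to unoperated controls, with the confidence interval from the individual counts. Provided that interval excludes zero, it is reasonable to read this as impaired spatial learning and memory after laparotomy under sevoflurane. Keep the percentage attached to crossings, since even random swimming produces some, and give probe swim speed alongside it from the same recordings. I would not apply any correction for motor impairment unless those recordings show one.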